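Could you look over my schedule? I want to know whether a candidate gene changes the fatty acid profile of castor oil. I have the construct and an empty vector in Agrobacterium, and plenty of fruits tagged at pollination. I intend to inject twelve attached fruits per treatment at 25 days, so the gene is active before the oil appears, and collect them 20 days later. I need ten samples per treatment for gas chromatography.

Move your injections to about 40 days after pollination, and treat at least 25 fruits per construct. At 25 days, you would probably have nothing to analyze, because seeds that young almost always abort before a 20-day incubation ends. By day 40 they are more tolerant and are making oil at their fastest. Waiting until day 50 saves more seeds but leaves your gene little synthesis to influence.

Grow the bacteria to an optical density of 0.2, then pellet and resuspend them in the same volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. Insert a 0.33 mm needle into the endosperm, make a second hole to vent the seed, and deliver about 300 µL.

You should still expect 50–60% to abort. Ten samples divided by 0.4 survival gives 25 fruits, and you must divide again by the fraction that express the gene. Treat controls at the same age, and confirm expression at harvest.

This timing rests on limited evidence. If your cultivar develops differently, try days 35, 40 and 45 and count expressing survivors after the full incubation.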